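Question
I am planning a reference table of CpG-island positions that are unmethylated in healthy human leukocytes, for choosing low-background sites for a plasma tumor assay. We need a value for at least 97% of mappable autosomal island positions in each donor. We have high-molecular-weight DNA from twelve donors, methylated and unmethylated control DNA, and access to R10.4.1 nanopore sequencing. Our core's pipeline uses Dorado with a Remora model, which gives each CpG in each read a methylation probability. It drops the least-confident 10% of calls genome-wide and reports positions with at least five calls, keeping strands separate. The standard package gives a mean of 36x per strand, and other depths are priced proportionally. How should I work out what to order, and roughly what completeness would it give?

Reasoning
The simple calculation treats calls as Poisson counts. A mean of ten retained calls puts about 97% of positions at five or more, so a uniform 10% loss implies ordering roughly 11x per strand. The standard package would leave 32 calls and essentially no gaps. Whether either figure holds depends on what happens to island molecules along the way.

Native DNA enters the library without PCR, so amplification bias against GC-rich sequence does not apply. Long reads align well, and the target already excludes unmappable positions. Separating strands costs nothing further, because depth is quoted per strand.

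Each CpG then receives a probability and meets a cutoff set across the whole genome, where most CpGs are relatively isolated and methylated. Island CpGs are crowded and mostly unmethylated. As a matter of how the platform works, the signal spans several bases, and confidence depends on sequence context and neighboring modifications. A difficult position therefore tends to be difficult in every read of that strand. Since islands hold well under a tenth of all CpGs, they could lose far more than 10% of their calls without contradicting the genome-wide figure.

At 36x, a position retaining half its calls almost always passes. One retaining a fifth passes about 84% of the time, and one retaining a tenth only about 29%. If a tenth of island positions were in that last class, completeness would be about 93%, and doubling depth would bring it to about 98%. The same positions would tend to fail in every donor. The size of this tail decides the order, and mean depth cannot reveal it.

A reasonable expectation is about 90 to 97% at 36x, and considerably less at 11x. That range is a judgment held with modest confidence, though the Poisson figure is very likely optimistic.

Order the standard package for one donor first, run the exact pipeline, and use the retained counts at each island position to project completeness at other depths. Buy the remaining eleven at the depth that clears 97% with a margin, budgeting for more than 36x.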